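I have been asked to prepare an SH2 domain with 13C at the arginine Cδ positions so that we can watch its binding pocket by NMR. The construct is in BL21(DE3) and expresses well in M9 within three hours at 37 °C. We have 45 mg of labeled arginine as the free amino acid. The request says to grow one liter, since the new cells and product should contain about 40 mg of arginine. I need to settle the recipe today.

I should grow 450 mL at 100 mg/L instead of the full liter. The 40 mg estimate assumes that feedback inhibition lets the supplied arginine simply replace what the cells would make. In practice, incorporation follows an S-shaped curve, even with glucose and ammonium available. It stays low up to about 40 mg/L and passes 85% at 80–120 mg/L. A liter at 45 mg/L would give me more protein, but much of it would be unlabeled.

I will add the whole 45 mg at an OD600 of about 0.6, wait 30 minutes, induce, and harvest three hours later.

Not every lab sees the same response, so I will check my sample against a concentrated unlabeled one by 1H–13C HSQC. The labeled fraction is roughly 0.011 × R/s, where R is the labeled-to-reference height ratio of an arginine Cδ–Hδ peak and s is the mean ratio for the natural-abundance methyl peaks. I will average over the arginines whose reference peaks stand well above the noise.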